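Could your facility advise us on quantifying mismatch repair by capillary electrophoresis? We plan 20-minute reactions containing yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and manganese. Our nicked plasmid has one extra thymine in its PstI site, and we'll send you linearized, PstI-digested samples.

Our instrument reports only length, and your mixture holds several related DNAs. Anything matching the expected product's size gets counted with it, much as ions of nearly equal mass merge into one peak and receive one formula.

Here, unrepaired plasmid can inflate the repair peaks. PstI nicks the strand without the extra thymine, so a nearby Mlh1-Pms1 nick opposite releases the same fragments with no synthesis.

Please send a sample lacking only polymerase, with Msh2-Msh6 and the other nicking proteins retained, and we'll subtract its percent cleaved. We won't subtract a sample lacking Msh2-Msh6, because that omission can increase strand displacement by polymerase δ and exaggerate background. To test mispair dependence, include a reaction with mispair-binding-defective Msh2-Msh6(F337A).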